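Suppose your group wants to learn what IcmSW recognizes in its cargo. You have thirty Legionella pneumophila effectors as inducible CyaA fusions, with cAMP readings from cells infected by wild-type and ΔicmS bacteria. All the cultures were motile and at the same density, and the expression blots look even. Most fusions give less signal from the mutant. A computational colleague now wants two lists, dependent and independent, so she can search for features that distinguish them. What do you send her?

If you sort those readings as they stand, you risk filling the dependent list with proteins that don't need IcmSW at all. She could spend months looking for a feature they never shared.

Why? When cells without IcmS enter stationary phase, ClpAP breaks down DotL, the secretion system's coupling protein. Now even independent effectors have trouble leaving. You matched the cultures, yes, but you matched them at a stage when only the mutant has a damaged machine. And there is no established correction factor to apply afterward.

So you measure again, earlier. You can, because Dot/Icm works in exponentially growing bacteria and you control the promoter.

Start with your own growth curves. Take both strains every hour, from early exponential into stationary phase, load equal cell amounts, and probe for DotL. Note when the mutant's band begins to fade.

Next, give fresh cultures IPTG in early exponential phase, enough for similar, detectable fusion levels. About two and a half hours is a reasonable induction. Now here is the step to underline: harvest in late exponential phase, while they are still growing and before that band fades. If the timing doesn't fit, induce sooner.

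Wash them, spin equal numbers onto differentiated U937 cells, wait one hour, and measure cAMP. Subtract the signal of a secretion-deficient strain from both readings, and divide the mutant's remainder by the wild type's.

Look at your controls first. RalF, which is independent, should land near one. SdeA, which is dependent, should land far below. If RalF is down and its expression is fine, suspect that you were still too late. For a doubtful assignment, overproduce DotL, which should relieve the indirect defect.

Now make your lists. Effectors that behave like RalF go in one, those that remain severely impaired go in the other, and intermediate cases get flagged. Those are groups she can usefully compare.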